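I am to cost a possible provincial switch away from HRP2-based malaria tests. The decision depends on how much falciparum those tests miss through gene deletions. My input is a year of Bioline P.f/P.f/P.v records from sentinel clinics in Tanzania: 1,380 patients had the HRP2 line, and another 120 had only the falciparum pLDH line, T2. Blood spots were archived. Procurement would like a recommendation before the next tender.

On this product, P. malariae and P. ovale appear usually to give T2 alone, just as HRP2-negative falciparum does. My apparent 8% miss rate could therefore consist largely of other species and prompt a needless switch.

I will classify the 120 as "malaria positive, species unresolved" and will not budget on them as falciparum, even in a draft. The recommendation needs four-species PCR on the archive, followed by deletion testing of confirmed falciparum. Not every laboratory finds this cross-reaction, so matching those PCR results to the recorded lines will be my local check.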